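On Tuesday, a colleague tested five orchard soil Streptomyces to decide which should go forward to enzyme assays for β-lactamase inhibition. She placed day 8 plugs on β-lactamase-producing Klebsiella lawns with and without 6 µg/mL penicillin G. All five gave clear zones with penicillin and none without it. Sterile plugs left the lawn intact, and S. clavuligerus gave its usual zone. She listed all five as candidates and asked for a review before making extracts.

Her reading is sound. Retesting at 60 µg/mL matters when an isolate is blank at 6, since weak inhibition can go unseen there however good the positive control looks. She has no blank isolates. All five already show penicillin-dependent activity, so a higher dose has nothing to recover. She should go ahead with methanol extracts and test whether they block nitrocefin hydrolysis by cell-free indicator extract, including a solvent control. "Candidate" is the right description until then, and the plates need no repeating.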